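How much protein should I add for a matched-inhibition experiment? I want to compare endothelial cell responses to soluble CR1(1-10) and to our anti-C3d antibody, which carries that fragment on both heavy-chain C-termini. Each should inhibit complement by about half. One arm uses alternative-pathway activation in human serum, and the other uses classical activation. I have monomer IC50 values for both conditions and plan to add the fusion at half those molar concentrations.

Halving is a reasonable start for the classical arm, but it will probably inhibit your alternative arm far more than you intend. You could then mistake unequal inhibition for a difference in cell biology.

Calculate each starting concentration as monomer IC50 divided by a pathway-specific potency ratio. Use about two for classical activation and about 6-12 for alternative activation. Your planned alternative-pathway concentration is therefore roughly three to six times the fusion's likely IC50.

The probable reason is that C3b deposits in clusters, letting two tethered CR1 units hold on together. The C4b-based classical convertases seem to offer much less of this advantage.

Those ratios come from one protein family and may shift on your cells. Titrate both proteins on one plate per pathway, with identical serum dilution, molarities of intact protein and enough points to reach both plateaus. Then use the measured IC50 values for the matched experiment. If the alternative ratio is only 1-3, check the fusion for clipping before proceeding, even if the classical ratio looks normal.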